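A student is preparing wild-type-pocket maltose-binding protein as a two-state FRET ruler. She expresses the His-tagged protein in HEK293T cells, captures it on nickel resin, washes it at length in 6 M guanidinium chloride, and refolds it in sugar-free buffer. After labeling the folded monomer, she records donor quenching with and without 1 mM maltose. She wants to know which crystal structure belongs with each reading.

Question 1. Most people would first pair buffer with open and maltose with closed. When does that fail?

Answer. It can fail when protein purified from mammalian cells stays folded, apparently retaining a host ligand that keeps it closed.

Question 2. Does that apply here?

Answer. It does not. Guanidinium unfolded the pocket, and the wash removed anything released.

Question 3. How should she proceed?

Answer. She should make the usual assignments, confirming the expected maltose response. No mutation is needed, and 1 mM maltose saturates a site whose Kd is about 2 µM.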